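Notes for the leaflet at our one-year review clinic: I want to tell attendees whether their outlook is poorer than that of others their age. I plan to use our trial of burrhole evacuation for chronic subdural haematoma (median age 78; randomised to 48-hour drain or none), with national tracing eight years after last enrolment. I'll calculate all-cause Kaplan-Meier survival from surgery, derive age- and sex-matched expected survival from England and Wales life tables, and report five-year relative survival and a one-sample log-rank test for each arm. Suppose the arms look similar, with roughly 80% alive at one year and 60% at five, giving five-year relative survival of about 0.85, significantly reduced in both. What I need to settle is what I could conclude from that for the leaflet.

Survival counted from surgery includes first-year deaths, but everyone at this clinic has survived that year. Could those deaths explain the whole deficit? Expected five-year survival is 0.60/0.85, or about 71%. Assuming roughly 94% expected survival at one year, matched peers have about a 75% chance (71/94) of living from year one to year five. Our patients' chance is also 75% (60/80).

The significant deficit therefore appears to arise in the first year and does not justify telling attendees their outlook is poorer. I should recalculate relative survival from the one-year mark, with confidence intervals. If that agrees, the leaflet can say: "One year after surgery, your chance of living another four years is broadly similar to that of others your age."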